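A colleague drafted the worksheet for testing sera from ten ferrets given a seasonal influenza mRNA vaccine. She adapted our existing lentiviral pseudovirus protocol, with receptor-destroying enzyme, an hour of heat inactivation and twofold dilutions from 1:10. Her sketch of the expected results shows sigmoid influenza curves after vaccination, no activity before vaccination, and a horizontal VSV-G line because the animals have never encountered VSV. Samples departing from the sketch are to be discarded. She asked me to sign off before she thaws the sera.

The horizontal line and the discard rule need to change. Ferret sera can block VSV-G entry nonspecifically, and that activity can survive both of her treatments. The animals' history therefore does not guarantee a flat line. It may sag toward 1:10 and climb back with dilution, in which case she would throw away sera containing perfectly good influenza antibodies. Her choice would have been reasonable for mice, but each species needs its own validation.

I recommended starting with RdPro, an envelope adapted from the feline retrovirus RD114, and postponing the sketch until she has done a small trial run. She should take several pairs of pre- and post-vaccination sera and titrate them from 1:10 to the final dilution against RdPro, VSV-G and the influenza reporter. The cells, backbone and serum handling should be those she intends to use.

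For each reporter, she should subtract background from both the serum and no-serum signals, divide the first by the second, and multiply by 100. A usable control will sit around 100% with no drift as serum increases, judged against the variability of her no-serum wells. She can then draw the curves and write the rejection rule, checking them again for any new serum source or treatment.

A sagging VSV-G curve should not cost her a sample when RdPro is level and the pre-vaccination bleed leaves influenza alone. Loss of both controls calls for a look at cell health or general inhibition. Influenza inhibition before vaccination calls for a look at residual inhibitors or previous exposure.

If she cannot get RdPro and VSV-G is affected, she should normalize to no-serum wells and establish specificity from the paired bleeds. Dividing by VSV-G would understate the vaccine response.

I also told her that little evidence exists on this effect, so I cannot predict its size. If VSV-G proves flat with her sera, she can keep it.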